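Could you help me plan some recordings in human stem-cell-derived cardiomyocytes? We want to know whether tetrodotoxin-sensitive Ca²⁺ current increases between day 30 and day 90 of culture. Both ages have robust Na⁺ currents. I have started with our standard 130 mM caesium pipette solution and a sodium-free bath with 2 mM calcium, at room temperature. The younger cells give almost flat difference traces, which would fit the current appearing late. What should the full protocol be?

Change the pipette solution before collecting more cells. Cs⁺ can leave through cardiac Na⁺ channels while Ca²⁺ enters. Tetrodotoxin (TTX) blocks both movements, so your difference trace is their sum, and a flat line could conceal a real Ca²⁺ current.

1. Replace the caesium with N-methyl-D-glucamine (NMDG⁺), which cannot pass through the channel. Combine 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, and bring the pH to 7.3 with HCl. Expect to need nearly equimolar acid. Correct any overshoot with Tris base, and check that no salt or stock brings in Cs⁺, K⁺ or Na⁺.
2. Prepare a bath of 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, at pH 7.4 with HCl. Measure both osmolalities and set the pipette's slightly lower. Use these recipes at both ages.
3. After break-in, let the cell dialyse until the traces settle. Hold at −100 mV and step from −90 to −25 mV in 5 mV increments, keeping L-type overlap small.
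4. Repeat in at least 10 µM TTX. Calculate density as (control current − current in TTX) / capacitance.
5. Review cells individually. If the difference is outward or reverses at a negative voltage, dialyse longer and check recording stability.
6. Confirm that the inward current is lost with a −50 mV holding potential but survives 100 µM Ni²⁺ and 1 µM verapamil.
7. Compare the two ages across the entire voltage range.

Support for this unmasking is limited to small samples of mouse myocytes, so it remains a plausible explanation in your cultures. You can test it by patching sister day-30 cells with each pipette solution. If inward current emerges with NMDG⁺, the caesium was hiding it.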